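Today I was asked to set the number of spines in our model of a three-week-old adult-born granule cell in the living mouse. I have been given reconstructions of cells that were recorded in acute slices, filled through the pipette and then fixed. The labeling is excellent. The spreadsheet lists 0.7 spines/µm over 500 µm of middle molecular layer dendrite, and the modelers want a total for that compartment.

These immature cells were sliced and patched before fixation. Such cells can show roughly 45% fewer spines than perfused ones despite excellent labeling, so simply multiplying to get 350 could leave my model short of inputs. Spine growth in CA1 slices gives me no reason to adjust downward.

I will use perfused density matched for age and layer. Until I have it, my placeholder is 350 / 0.56 = 625 spines, with reruns using divisors of 0.4 and 0.75. That factor is poorly pinned down, so I will request perfused littermates to check it.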